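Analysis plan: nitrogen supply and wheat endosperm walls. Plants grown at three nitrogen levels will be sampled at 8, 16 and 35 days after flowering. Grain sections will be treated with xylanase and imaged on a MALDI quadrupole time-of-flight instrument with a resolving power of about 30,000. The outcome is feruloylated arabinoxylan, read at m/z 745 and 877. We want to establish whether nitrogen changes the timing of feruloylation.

The primary digest will include acetylxylan esterase as well as xylanase. Young wheat arabinoxylan is heavily acetylated, and xylanase alone releases acetylated oligomers at m/z 743 and 875 whose M+2 isotopes lie about 0.01 Da from our targets. Separation needs a resolving power near 70,000, beyond this instrument. These isotopes carry roughly a tenth of their parents' intensity, while early feruloylated signal can be under a hundredth of nonferuloylated signal. A nitrogen effect on acetylation could therefore pass for an effect on ferulate.

1. We will verify on a feruloylated standard that our CE6 esterase leaves ferulate attached. Alkali is excluded because it cleaves both esters.
2. The esterase and a GH11 endoxylanase will be desalted into water and finely sprayed together, starting at 5 U/mL xylanase and 0.3 µL/mm². Incubation will last three hours at 40 °C in saturated humidity.
3. The esterase dose will be raised on day 8 tissue until the ladders of peaks spaced by 42 Da disappear. All groups will receive that dose, since deacetylation enlarges the unmodified oligomer pool and may improve xylanase access.
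4. Adjacent sections will receive only xylanase, to map acetylation at each age. Lichenase will be omitted because β-glucan is not an outcome.
5. Every section will be sprayed with the same amount of xyloglucan heptasaccharide as an internal standard, since young tissue can respond nearly ten times more strongly. The matrix will be DHB with equimolar dimethylaniline.
6. A map will be accepted when 743 and 875 are gone and 745 and 877 remain. Where acetylated signal survives, we will subtract its predicted M+2 contribution and flag small remainders as uncertain.
7. Nitrogen levels and ages will be compared by the ratio of feruloylated to nonferuloylated signal. We will report this as a relative index, because the two classes ionize differently.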